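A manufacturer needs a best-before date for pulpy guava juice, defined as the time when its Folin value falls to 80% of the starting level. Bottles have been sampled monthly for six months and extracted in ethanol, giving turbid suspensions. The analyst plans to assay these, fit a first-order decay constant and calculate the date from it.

Let T be the whole extract's response and f the fraction removed with particles. Filtering or centrifuging first yields M = T(1 − f), so

k(apparent) = ln(M₀/Mₜ)/t = k + ln[(1 − f₀)/(1 − fₜ)]/t.

Any drift in f therefore biases the shelf life, ln(1.25)/k, and no constant correction repairs it. Since f can reach roughly a third, avoid the loss: react the resuspended extract, filter through 0.22 μm nylon, and read immediately, treating standards and blanks alike. That size is uncertain for guava, so compare both orders on the earliest and latest samples.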